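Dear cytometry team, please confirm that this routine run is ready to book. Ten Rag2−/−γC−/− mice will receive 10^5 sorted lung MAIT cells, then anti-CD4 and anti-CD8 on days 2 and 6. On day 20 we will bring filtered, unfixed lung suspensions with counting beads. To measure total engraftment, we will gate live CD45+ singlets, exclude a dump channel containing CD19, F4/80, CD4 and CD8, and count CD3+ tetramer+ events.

Thank you for the details. Your gating discards cells with certain markers, which is harmless only if the earlier depletion has left none worth counting. But a graft that multiplies after a short treatment may contain plenty of cells with the very markers that were targeted.

Here those markers are CD4 and CD8, and you are sampling a fortnight after the final injection. The dump channel would throw away real MAIT cells. You would underestimate engraftment, and since everything left would be double-negative, the plots would give no hint of the mistake.

Although this antibody schedule eliminates contaminating conventional T cells, it has little effect on final MAIT frequency, and CD4+, CD8+ and double-negative MAIT cells remain in approximately wild-type proportions. The explanation is still unknown.

Before booking, move CD4 and CD8 into separate channels of their own. Gate all CD3+ tetramer+ cells first, use the beads to obtain their total, and only then divide them into subsets. Keep dosing at 0.1 mg of each antibody per injection. Please also bring the subset profile from the sort and lungs from a few untreated recipients. If either coreceptor stain is blank in treated mice, we will need to rule out blocking by leftover antibody before calling those cells absent.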